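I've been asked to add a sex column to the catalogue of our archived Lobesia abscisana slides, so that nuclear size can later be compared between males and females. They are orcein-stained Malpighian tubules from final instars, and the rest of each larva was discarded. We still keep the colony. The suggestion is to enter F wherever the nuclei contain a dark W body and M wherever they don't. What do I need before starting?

The M entries need support. In Lobesia botrana, females have a clear body as third instars, but by the fifth it is tiny, and some of their large nuclei show none. If L. abscisana does the same, I'd be putting females into the male size measurements, however good the stain. It may not, since close relatives differ: Grapholita funebrana keeps a large body while G. molesta has a rather small one. I can't settle this from the genus.

The archived larvae have no gonads left to inspect, so I need fresh final instars from the colony. I'll sex about 20 females and 20 males by ovaries and testes, stain their tubules as the archive was stained, have someone code the slides, and score about 30 nuclei per larva. Third instars would be my choice for seeing a clear body, but they can't validate slides from older animals.

If the sexes separate cleanly, I'll label the archive by the same criteria. Otherwise, unmistakable positives get F and the rest stay unassigned, and the size comparison will need new, gonad-sexed larvae. I'll request the 40 larvae today and leave the column empty until they're scored.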